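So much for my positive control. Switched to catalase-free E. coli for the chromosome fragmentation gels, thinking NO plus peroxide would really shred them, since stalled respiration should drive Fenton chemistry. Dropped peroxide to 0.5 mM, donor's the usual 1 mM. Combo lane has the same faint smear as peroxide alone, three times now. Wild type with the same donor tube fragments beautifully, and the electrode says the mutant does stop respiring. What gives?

Most likely 1 mM donor is too much for this mutant. High doses work in wild type mainly by inhibiting catalase so that peroxide persists. Respiration stalls at far lower doses, and NO also protects, possibly by binding iron, so without catalase the excess can cancel the extra Fenton damage. Your wild-type and electrode results show the donor is active.

Keep 0.5 mM peroxide and try 0, 0.06, 0.15 and 1 mM donor at matched density. That assumes DEA NONOate at pH 8. Otherwise, find the lowest dose that stops respiration and test up to fivefold higher. Sample at about 5, 15 and 60 minutes for gels, survival and residual peroxide, including donor-only controls. Extra breakage at low doses would support a respiratory contribution.

If peroxide disappears (AhpCF still scavenges), use fewer cells or redose. If smears stay faint, repeat at 0.75, 1 and 2 mM peroxide before concluding that catalase inhibition explains your synergy, though strongly lethal peroxide can hide sensitization. Meanwhile, keep wild type plus both agents as your positive control.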